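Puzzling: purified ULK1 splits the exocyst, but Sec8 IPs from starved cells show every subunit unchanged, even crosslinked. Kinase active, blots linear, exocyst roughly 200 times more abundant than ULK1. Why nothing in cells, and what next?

Most likely ULK1 splits only a small, local pool, which a Sec8 IP averages away. At 1:200, only about 0.5% of exocyst can be ULK1-bound at once, so unless split complexes accumulate after release, even linear blots will miss it.

Alternatively, the pieces may reassemble quickly, though crosslinking argues against that happening after lysis. Or the purified reaction may use a kinase dose that cells never reach.

I'd pull down ULK1 next, comparing fed cells, 30 to 60 minutes in EBSS, and EBSS with 1 µM MRT68921:

- Use a total ULK1 antibody, milligrams of lysate and an IgG control. Blot for ULK1 and a subunit from each side of the split. One subunit falling while the other holds steady per ULK1 suggests remodeling, especially if inhibitor prevents it. Both falling means less binding. ULK1 may bind too briefly for this, so pilot recovery first, crosslinking if needed.
- To catch released pieces, deplete Sec8 twice and blot the unbound fraction for whichever subunits leave it in vitro. Use your split, purified complex as a positive control.
- Run Phos-tag gels on the subunit phosphorylated in vitro. A small shifted pool that disappears with ULK1/2 loss supports local action.
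- Titrate ULK1 down toward 1:200 in vitro, with kinase-dead and no-ATP controls. Splitting that needs near-equimolar kinase suggests binding rather than catalysis.

If those are inconclusive, map the sites and test alanine mutants for resistance to splitting in vitro and for autophagy or secretion defects in cells. With neither cellular phosphorylation nor a phenotype, I'd treat it as an in vitro activity.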